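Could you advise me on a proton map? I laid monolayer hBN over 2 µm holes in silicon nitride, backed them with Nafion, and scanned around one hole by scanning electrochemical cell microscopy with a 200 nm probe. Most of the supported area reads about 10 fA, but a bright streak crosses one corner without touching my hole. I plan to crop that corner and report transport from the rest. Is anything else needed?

Keep the corner for now. Protons can cross hBN into the cavity under a wrinkle and reach Nafion through a neighbouring hole, so cropping could discard real transport. Take atomic force microscopy height and adhesion maps of the coated sample, including the surrounding holes, and overlay your currents. If the streak follows a ridge to any hole, report it separately as probable channel transport. Otherwise, investigate leakage or damage. Take your blank only from flat support away from ridges and rims. This route, probably through trapped water, is thinly documented, so let the overlay decide.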